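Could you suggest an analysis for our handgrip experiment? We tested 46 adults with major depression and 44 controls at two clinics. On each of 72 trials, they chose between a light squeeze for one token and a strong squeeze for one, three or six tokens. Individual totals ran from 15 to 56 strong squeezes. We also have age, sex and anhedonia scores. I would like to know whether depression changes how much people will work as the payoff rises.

A standard mixed logistic regression suits these data. The thing to rule out first on this task is a subgroup who take the hard option on every trial. When they are more common among patients, they raise the patient curve and flatten it, which can suggest extra willingness at small rewards and conceal a deficit at large ones. Labs differ on whether that imbalance appears, so each sample needs checking. Your totals settle it: everyone made between 15 and 56 strong squeezes out of 72, so nobody stuck to either option. Keep all 90 people in a single analysis.

1. Model each choice from group, reward, their interaction, age, sex and clinic, with random intercepts and reward slopes for participants.
2. Compare the fitted curves with the observed proportions.
3. Report the group difference and its confidence interval at one, three and six tokens.
4. Report the group contrast for the six-minus-one change, which answers your main question.

You can then relate anhedonia to choices at six tokens, accounting for diagnosis, and interpret the estimates as usual.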